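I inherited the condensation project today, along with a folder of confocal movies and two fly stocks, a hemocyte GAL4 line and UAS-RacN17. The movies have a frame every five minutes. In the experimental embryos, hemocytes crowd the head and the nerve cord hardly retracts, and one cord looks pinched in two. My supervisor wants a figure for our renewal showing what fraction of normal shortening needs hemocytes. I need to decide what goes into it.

These movies come from cells that cannot travel but can still secrete. Hemocytes normally spread out from the head, supplying most of the embryo's collagen IV. With RacN17 they keep unloading it in one place, steepening a gradient that should be temporary. That probably explains my pinched cord. Trapping deforms cords, herniates guts and stalls shortening more than having no hemocytes does, so this folder would give me an inflated fraction.

Above all, I need embryos without the cells. I will order a serpent allele that prevents their formation, add a cord label independent of GAL4, and recognize control siblings by a marked homolog. Driving hid early in hemocytes is my fallback, though I would have to validate the killing.

Next I will stain parallel embryos at stages 13–14 and at a later stage, counting hemocytes from head to tail. Ideally, I will also see less collagen IV on the cord and no anterior pile. Survivors would mean strengthening hid expression or calling the result partial depletion, probably an underestimate.

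Filming will start at stage 15. I will follow tail position and length every five minutes, matching ages across the roughly three fast hours and nine slow ones. Throughout, I will tally herniation, kinks and severing, and give affected embryos their own analysis.

For the figure, S is (initial length − final length)/initial length, and I will plot 1 − S(depleted)/S(control). The legend must say that removal also abolishes jobs such as corpse clearance.

The evidence for the extra harm is slim, and collagen may not explain all of it. I can check by running RacN17 beside the mutant and asking whether dominant-negative collagen IV eases the trapped phenotype, with UAS transgene numbers matched.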